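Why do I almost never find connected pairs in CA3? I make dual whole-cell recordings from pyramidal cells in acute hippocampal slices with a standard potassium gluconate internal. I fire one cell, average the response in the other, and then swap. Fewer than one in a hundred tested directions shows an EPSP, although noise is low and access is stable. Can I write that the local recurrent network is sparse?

Not yet, because patching can itself hide these synapses. Pipettes approaching under positive pressure spill internal solution, and its ATP and GTP may suppress transmission before you record. A quiet, stable recording cannot rule that out, and a circuit connected at 4–5% can appear to be at 1% or less.

Interleave your standard internal with one lacking both ATP and GTP, in separate slices matched for age, temperature, subregion and cell spacing. You need roughly 500 tested directions per condition to tell 1% from 4%. Keep pressure low, avoid repeated approaches, and watch for rundown without nucleotides.

For each solution, divide connections by tested directions. Then take the ratio of the two rates, with intervals that allow for clustering by animal. A clearly higher rate without nucleotides points to masking. If possible, cross-check with voltage imaging, which needs no pipettes.

The evidence is thin and the spill mechanism is unproven, so measure the effect instead of applying a correction. Until then, report a detection rate and state your internal solution.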